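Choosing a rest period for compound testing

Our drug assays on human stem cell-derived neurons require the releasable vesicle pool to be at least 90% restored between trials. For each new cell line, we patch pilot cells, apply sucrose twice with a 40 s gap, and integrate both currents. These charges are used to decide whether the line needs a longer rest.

A quick division of the charges could make an adequate rest look too short, because sucrose may roughly double access resistance and so diminish the second response.

1. Step by −5 mV about 100 ms before both applications, since later checks can miss temporary rises.
2. Calculate each resistance as 5 mV divided by the capacitive peak's magnitude. The doubling is not widely confirmed, so local values matter.
3. Use uncorrected ratios only to rank lines with comparable currents and resistance changes. They mix refilling with recording quality, so they cannot settle the 90% criterion alone.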